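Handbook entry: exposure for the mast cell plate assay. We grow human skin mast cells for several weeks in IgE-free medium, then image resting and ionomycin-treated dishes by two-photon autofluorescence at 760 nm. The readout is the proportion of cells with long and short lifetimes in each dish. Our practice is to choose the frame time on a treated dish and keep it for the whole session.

In living dermis, long-lifetime mast cells are nearly three times dimmer than short-lifetime cells, so exposure must suit them. These cells, however, are unsensitized cultures, where resting, long-lifetime cells are about 1.4 times brighter. The usual practice is right.

1. Take a pilot image of the treated dish, because it holds the dimmer cells.
2. Set exposure to pilot time × required photons / pilot photons, because counts grow in proportion to time.
3. Keep that exposure and power for resting dishes, because their cells will also give enough photons.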